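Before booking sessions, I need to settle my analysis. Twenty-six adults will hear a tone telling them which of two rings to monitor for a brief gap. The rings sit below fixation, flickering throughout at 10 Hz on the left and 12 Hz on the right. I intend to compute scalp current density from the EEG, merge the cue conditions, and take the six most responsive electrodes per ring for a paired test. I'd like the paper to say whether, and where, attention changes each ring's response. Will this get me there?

It won't. Under these conditions, each ring drives its biggest response in the opposite hemisphere, while attention raises evoked power and inter-trial coherence in the hemisphere on the ring's own side. My six electrodes would leave that region out. Merging the conditions avoids favouring either cue, but it still takes for granted that attention acts where the signal is strongest. I have no independent, comparable data locating the effect, and my question goes beyond the peak, so I need to test the whole scalp.

First, I'll calculate evoked power and coherence at every electrode and subtract unattended from attended for each participant. At 10 Hz that means attend-left minus attend-right, and at 12 Hz the reverse.

Second, and most important, I'll run a two-tailed cluster-based permutation test on those maps. It joins adjacent electrodes whose paired statistics pass a preset threshold and sums the statistics within each cluster. I'll compare those sums with the most extreme ones from 1,000 random swaps of condition labels within participants. If I use the 128-channel cap, an average of 7.3 neighbours per electrode is workable.

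Third, I'll plot the attended, unattended and difference maps side by side.

Fourth, I'll compare the attention difference at my six electrodes with that at their six mirror positions, at the tag and in the bins around it. If the difference is greatest at the peak, peak selection is adequate there. If it is reliably greater at the mirror positions, limited to the tag and visible in coherence too, peak selection underestimates it, whatever the mechanism. If power differs across the alpha bins with no gain in coherence, that points to spontaneous alpha.

An ipsilateral cluster wouldn't entitle me to write that nothing happens at the peak. I'll use the six electrodes to describe the response, and rest the attention claim on the whole-scalp test.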